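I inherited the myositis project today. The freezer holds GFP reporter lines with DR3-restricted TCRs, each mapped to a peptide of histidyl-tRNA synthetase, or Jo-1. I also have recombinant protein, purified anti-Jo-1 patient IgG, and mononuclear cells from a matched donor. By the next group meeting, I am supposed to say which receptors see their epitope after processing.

Normally I would feed dendritic cells the protein and demand a rise over unfed cells, but that assumes unfed cells lack antigen. They need this synthetase for translation. If they also present it, a true responder could look flat because it is already on.

So my essential wells are unfed presenters with anti-DR and unfed presenters with isotype, at 10 µg/mL each. I'll give fed cells the same pair. I also need a potentially quieter presenter, so I'll test 50,000 reporters overnight against both 50,000 dendritic cells and 300,000 of the donor's mononuclear cells. For feeding, I'll use immune complexes formed for an hour, at a final 2 µg/mL protein and 20 µg/mL IgG.

My spreadsheet needs two GFP-percentage columns: fed minus unfed, and unfed isotype minus unfed blocked. Replicates and an irrelevant TCR will define noise. A large second column means I keep the receptor and judge feeding on mononuclear cells. GFP without any presenters would instead suggest tonic activity.

I won't claim endogenous Jo-1 recognition without knockdown and more donors sharing only DR3.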